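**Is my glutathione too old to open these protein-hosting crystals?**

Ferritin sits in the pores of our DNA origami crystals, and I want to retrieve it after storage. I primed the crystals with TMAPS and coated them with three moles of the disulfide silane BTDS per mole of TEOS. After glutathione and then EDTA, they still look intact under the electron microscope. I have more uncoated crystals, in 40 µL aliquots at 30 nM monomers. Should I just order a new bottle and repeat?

Crystals like yours can arise when two silanes compete for the same surface. TEOS is small and reacts quickly, so it probably completes a protective skeleton before much BTDS arrives. That skeleton has no disulfides, and even fresh glutathione would leave it standing. Although BTDS supplied about 86% of the silicon in your blend, the coating need not reflect that.

The main fix is to start again with no TEOS at all.

1. Dilute TMAPS 1:9 in methanol. Add 0.75 µL to one aliquot and shake at 4°C for 30 minutes to prime the DNA.
2. Add about 1.9 µL of BTDS straight from the bottle. The heavy dose makes up for its sluggish growth.
3. Raise the temperature in stages to room temperature across about eight hours, then keep shaking overnight.
4. Split the batch. Treat one half with freshly dissolved 10 mM glutathione for three hours, hold the other without it, and wash both.
5. Move both into magnesium-free Tris-acetate-EDTA for a minimum of three hours. Run uncoated and TEOS-coated crystals in parallel.
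6. Image everything. You want the uncoated and reduced BTDS crystals gone, with the unreduced BTDS and TEOS crystals preserved.
7. Should the unreduced BTDS crystals disintegrate, repeat with more BTDS and longer growth until they hold. Keep TEOS out while you optimize.

Do not be discouraged if the crystals keep their shape straight after reduction. More than half of the silicon can remain even though protection has been lost, so the chelation step gives the verdict.

This diagnosis is likely but unproven. The support is thin, the rate explanation has not been measured directly, and other groups' results are mixed. Less TEOS or longer reduction might act differently. Check by including your existing batch with the same fresh glutathione. If it persists while the new batch opens, the coating was responsible.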